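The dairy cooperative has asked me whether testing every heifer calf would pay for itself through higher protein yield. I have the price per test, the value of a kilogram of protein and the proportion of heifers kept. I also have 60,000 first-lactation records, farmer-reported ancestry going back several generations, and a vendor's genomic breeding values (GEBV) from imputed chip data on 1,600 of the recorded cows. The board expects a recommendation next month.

Gain from selecting on the test is intensity × accuracy × genetic standard deviation, so my budget hangs on accuracy. I'll get at it through the genetic correlation between GEBV and yield in a two-trait REML animal model, leaving out the vendor's training cows.

Can I declare the GEBV entirely genetic? With farm parentage and imputed markers, I can't. Its estimated heritability might be under a half. Treating that noise as inherited could remove about a third of the correlation, while ignoring positively correlated residuals could exaggerate it. Either might reverse my recommendation.

So I'll estimate GEBV heritability alone, chase up identity and imputation problems if it is low, and then fit both traits with unstructured genetic and residual matrices. These cows have both observations, so the residual covariance belongs in the model.

I'll budget across the correlation's confidence interval and quote GEBV heritability with its standard error. If the scores themselves are noisy, actual gain will be lower than that correlation suggests. Since the bias sizes are theoretical, I'll also cost the zero-residual fit to see whether the decision moves.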